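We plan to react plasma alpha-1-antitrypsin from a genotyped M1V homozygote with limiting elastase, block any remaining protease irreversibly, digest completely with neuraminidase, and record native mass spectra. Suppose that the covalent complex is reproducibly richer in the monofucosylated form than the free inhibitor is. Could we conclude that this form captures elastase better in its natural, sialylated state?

Best answer: The usual objection is overlap with the M3 variant, only 14 Da lighter, but your donor's genotype excludes it.

The glycosidase caught my eye next, because a simplified molecule can lack the supporting contacts that make a feature useful. If M1V is desialylated before meeting elastase, its core fucose stays on but confers no benefit, probably because it acts through the sialylated ends of the glycan.

That requires the ends to be missing while the glycoforms compete. Yours compete intact. By the time neuraminidase arrives, the captured elastase is covalently held and no active protease remains, so trimming merely makes the outcome easier to read.

Yes, you could draw that conclusion. Run the protocol as written, calculate complex over free intensity for each member of the 146 Da pair, and report the fucosylated-to-non-fucosylated quotient, with its uncertainty, as a relative preference in complex formation.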